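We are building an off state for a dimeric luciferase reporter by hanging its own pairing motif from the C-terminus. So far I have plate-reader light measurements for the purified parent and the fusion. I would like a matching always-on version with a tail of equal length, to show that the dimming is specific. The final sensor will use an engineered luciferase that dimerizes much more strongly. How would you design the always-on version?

Most people would put a dimer-disrupting mutation in the tail and expect the stronger dimer to evict it. That reporter could stay dark. Tethering keeps the weakened motif concentrated beside an undamaged site, and your engineered interface may clasp it more tightly too. Instead, shuffle the motif so its key contacts fall out of register, preserving the residues and linker. Evidence comes from a single protease, so test this in your final luciferase and buffer. At matched concentrations, the shuffled version should shine like the unfused enzyme while the native tail dims it.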